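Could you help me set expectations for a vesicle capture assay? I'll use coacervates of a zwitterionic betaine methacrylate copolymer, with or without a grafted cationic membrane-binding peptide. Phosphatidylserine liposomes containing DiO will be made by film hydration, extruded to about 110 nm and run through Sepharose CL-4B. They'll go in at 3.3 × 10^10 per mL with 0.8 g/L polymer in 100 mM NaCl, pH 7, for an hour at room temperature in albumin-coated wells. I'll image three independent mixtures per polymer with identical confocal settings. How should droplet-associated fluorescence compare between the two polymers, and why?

The comparison rests on what each droplet offers a liposome. Betaine groups are strongly hydrated and carry no net charge, so they can associate with one another to form coacervates while binding lipid surfaces only weakly. The grafted peptide adds attraction to anionic phosphatidylserine. At 100 mM NaCl, the screening length is about 1 nm, which still permits binding at contact, and a 110 nm liposome can engage many peptides at once.

One possible concern is that unincorporated DiO could stain the droplets and mimic capture. To do so, it would have to make up a substantial share of the fluorescence remaining after purification. DiO has two long alkyl chains and very low water solubility, so at ordinary labelling levels it resides in the bilayers formed during hydration. Extrusion removes large dye aggregates, and CL-4B separates liposomes from small species. Transfer through water within an hour should also be slight, while transfer by contact would itself require liposomes to meet the droplets. Free dye is therefore unlikely to explain a strong difference.

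Grafting could also change droplet size or abundance, altering total fluorescence per field without changing affinity. Comparing intensity per droplet with that of the surrounding solution, at the same imaging height, largely removes this effect, and it is unlikely to reverse the ranking.

The peptide-bearing droplets should be clearly brighter in all three mixtures because they capture liposomes through multivalent membrane binding. Unmodified droplets should remain near background or appear dark against the surrounding solution. The signal may form a bright rim or puncta, since 110 nm liposomes may penetrate the dense polymer phase poorly, so the measurement should include droplet edges. The exact fold difference will depend on graft density and peptide accessibility.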